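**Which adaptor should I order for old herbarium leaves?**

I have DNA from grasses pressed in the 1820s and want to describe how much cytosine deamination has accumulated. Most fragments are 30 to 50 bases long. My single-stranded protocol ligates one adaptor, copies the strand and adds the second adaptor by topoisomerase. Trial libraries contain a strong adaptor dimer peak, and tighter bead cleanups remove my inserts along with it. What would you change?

Order a first adaptor with a dSpacer, a stable abasic analogue, and keep uracil-DNA glycosylase (UDG) out of the preparation.

The tempting alternative is to put a uracil in that adaptor and digest the dimers with UDG and APE 1. But the deaminated cytosines you want to measure are uracils too. Copying beforehand does not ensure their record survives, because topoisomerase joins the second adaptor to the original strand, and the copy is finished only by fill-in after digestion. You can lose nearly all the 3′ C-to-T rise while the 5′ rise remains, an asymmetry that is unexplained. Yield, insert size and mapping rate give no warning.

Proceed as follows.

1. Get a short, 5′-phosphorylated first adaptor with the dSpacer near its 5′ end, where the uracil would otherwise sit. Specify HPLC purification, since unphosphorylated contaminants probably get ligated into dimers by topoisomerase.
2. Ligate it to your denatured leaf DNA and copy with a uracil-tolerant polymerase such as Taq.
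3. Attach the second adaptor and purify.
4. Assemble the PCR with a uracil-tolerant polymerase and neither UDG nor APE 1. The dSpacer reportedly works without APE 1, for unknown reasons, so include a blank to confirm this.
5. Hold the mix at 72°C for five minutes to fill the nick before any denaturation, then amplify.
6. Take a dilution series of one extract through the procedure to see where dimers return. At very low input, dSpacer suppresses them less effectively than digestion.
7. Sequence shallowly and plot substitutions from each end separately. C-to-T should climb at both. A 3′ G-to-A rise is what double-stranded preparations give.

The evidence for signal loss comes from little ancient material and one topoisomerase protocol. To check it in leaves, compare digested and undigested preparations of one extract. Save routine digestion for scarce DNA with negligible uracil, and simply size-select any specimens that give long inserts.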